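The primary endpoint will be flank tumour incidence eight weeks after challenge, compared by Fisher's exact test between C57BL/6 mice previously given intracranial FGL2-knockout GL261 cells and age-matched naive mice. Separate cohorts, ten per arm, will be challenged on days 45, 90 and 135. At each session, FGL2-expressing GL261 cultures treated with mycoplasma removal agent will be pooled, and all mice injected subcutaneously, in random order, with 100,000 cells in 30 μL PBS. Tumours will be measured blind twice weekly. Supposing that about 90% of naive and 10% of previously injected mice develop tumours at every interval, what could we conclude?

Let's follow the challenge cells from flask to flank. They are treated for mycoplasma, harvested, pooled, held in PBS and pushed through a needle, and along the way they could die, settle or leak out. Could a poor preparation masquerade as immunity? It would have to fail almost exclusively in the previously injected mice. Both arms receive the same pool in random order, and 90% of naive mice grow tumours at every session, so we have direct evidence that each preparation works.

Once under the skin, the cells can grow, be destroyed or persist below detection. Could we be scoring a modest delay as protection? GL261 flank tumours generally become palpable within a few weeks, so a delay would need to last roughly a month or more to escape an eight-week endpoint. That would itself be substantial protection, and twice-weekly measurements would show late tumours emerging. Because each cohort is challenged only once, the later results also cannot reflect boosting by an earlier challenge.

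Finally, we turn tumours into counts. Nine of ten against one of ten gives a two-sided Fisher's p of about 0.001, which comfortably survives allowing for three intervals.

We could conclude that mice surviving intracranial FGL2-knockout GL261 have strong, systemic protection against FGL2-expressing GL261, with roughly a 90% reduction in incidence, still present at day 135. It works outside the brain and against cells that make FGL2, and immune memory is the natural reading. Ten mice per arm cannot exclude modest waning, and identifying the responsible cells and antigens would take further experiments, but the finding of durable protection stands.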